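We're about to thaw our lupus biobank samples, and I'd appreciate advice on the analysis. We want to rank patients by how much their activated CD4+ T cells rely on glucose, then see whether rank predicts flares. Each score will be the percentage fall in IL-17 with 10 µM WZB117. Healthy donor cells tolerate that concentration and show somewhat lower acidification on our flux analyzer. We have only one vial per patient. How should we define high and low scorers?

Validate the score on spare cells before choosing cutoffs. WZB117 can reduce oxygen consumption (OCR) in activated human CD4+ cells at 1 µM, yet shuts down glycolysis only toward 100 µM. Your ranking might partly reflect sensitivity to respiratory inhibition. Other groups' findings conflict, so see what happens in yours.

1. Measure baseline OCR and acidification (ECAR) with glutamine present and glucose absent.
2. Apply vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes. Express OCR as a fraction of baseline, then divide by the time-matched vehicle fraction. Give this result most weight, as any loss is independent of glucose import.
3. Introduce 1 g/L glucose, then 4.5 g/L 2-deoxyglucose to confirm a glycolytic signal. Inhibition equals one minus the drug-to-vehicle ratio of ECAR increases.
4. Look for strong inhibition with respiration and viability in the vehicle range across donors, and repeat under your IL-17 assay conditions.

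Expect that nothing may qualify. If so, score patients by IL-17 in glucose-free versus glucose-replenished cultures, and base your cutoffs on that.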